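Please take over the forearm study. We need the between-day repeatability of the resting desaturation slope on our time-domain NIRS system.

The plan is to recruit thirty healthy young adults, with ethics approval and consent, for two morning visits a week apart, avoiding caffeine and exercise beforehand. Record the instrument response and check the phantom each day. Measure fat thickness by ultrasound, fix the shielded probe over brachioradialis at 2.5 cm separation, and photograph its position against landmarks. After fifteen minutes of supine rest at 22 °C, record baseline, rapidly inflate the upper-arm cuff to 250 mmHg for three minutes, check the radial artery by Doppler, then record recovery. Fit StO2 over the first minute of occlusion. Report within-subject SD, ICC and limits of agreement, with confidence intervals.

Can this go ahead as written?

The slope comes from oxygen leaving a trapped pool of blood and being consumed by muscle, so I first ask whether that pool is really closed. Slow inflation would let arterial blood enter after the veins had shut, and an incomplete occlusion would keep replenishing it. Rapid inflation to 250 mmHg should prevent both in healthy young adults, and the Doppler check would reveal a substantial leak. Some blood can still redistribute within the forearm, but any resulting variation belongs in the repeatability being measured.

Oxygen is also held on myoglobin, which the instrument cannot readily distinguish from haemoglobin. That would complicate a claim about absolute oxygen consumption, but the aim here is only the repeatability of the StO2 slope. I also wonder whether the store could run low enough to flatten the curve. Resting muscle uses oxygen slowly, so the first minute should be approximately linear and end well before any plateau.

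Next I consider where the light goes. Some travels only through skin and fat, diluting the muscle signal. However, forearm fat is usually thin in this population, 2.5 cm is a reasonable separation for time-domain measurements, and ultrasound will identify people with thicker layers. Fat thickness will barely change in a week, while the photographs should put the probe back over the same tissue. Shielding deals with room light, and the daily instrument response and phantom measurements address drift.

Finally, the slopes become summary statistics. A uniform group could produce a modest ICC despite good agreement, but the within-subject SD and limits of agreement will make that apparent. Thirty pairs should estimate the within-subject SD to roughly a quarter of its value either way, which is useful precision.

I would go ahead as written. I am fairly confident that the risk of a misleading result is low, because the remaining sources of variation are the ones a between-day study in healthy young adults ought to capture.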